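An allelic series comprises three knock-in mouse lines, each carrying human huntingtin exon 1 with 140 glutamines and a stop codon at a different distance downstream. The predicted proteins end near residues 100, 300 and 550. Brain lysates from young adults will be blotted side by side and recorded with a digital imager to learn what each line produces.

A band arises when protein is made, retained and recognized. Proteolysis or incomplete splicing can leave all three alleles yielding one exon 1-sized species, so size cannot identify the stop. Retaining that species calls for nitrocellulose, since PVDF can lose it. Recognizing it at endogenous levels calls for mEM48, initially 1:50, which reveals soluble and aggregated forms where 1C2 may show nothing. Position depends on the gel, about 50 kDa on Tris-glycine gradients versus 100 on Tris-acetate, hence a repeat-matched exon 1 control. Laboratories' findings differ, so verify these choices with positive and wild-type lanes.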